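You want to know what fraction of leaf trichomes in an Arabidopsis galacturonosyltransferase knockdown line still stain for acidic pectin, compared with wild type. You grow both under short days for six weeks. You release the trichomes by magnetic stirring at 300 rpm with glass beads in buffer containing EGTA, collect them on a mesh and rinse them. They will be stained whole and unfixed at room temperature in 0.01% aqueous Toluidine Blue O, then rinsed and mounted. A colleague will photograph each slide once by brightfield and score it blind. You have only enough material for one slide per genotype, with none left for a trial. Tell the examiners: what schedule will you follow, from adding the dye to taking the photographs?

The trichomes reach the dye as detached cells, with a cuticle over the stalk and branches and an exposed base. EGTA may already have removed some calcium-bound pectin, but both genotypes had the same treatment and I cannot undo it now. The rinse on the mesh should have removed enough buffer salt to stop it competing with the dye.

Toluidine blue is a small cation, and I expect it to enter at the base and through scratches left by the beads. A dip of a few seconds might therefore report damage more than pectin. Would several minutes be any safer? That depends on how many scratches there are, and slow magnetic stirring may make very few. The short times used for sections rely on cut walls being directly exposed, whereas these cells are whole and unfixed. I risk measuring how battered each trichome is until the dye has had time to reach the undamaged ones.

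I cannot calculate that time or be sure that the cuticle is what sets it. Limited experimental evidence suggests that stirred trichomes usually take up little colour in the first minutes, yet stain well in about an hour. Shorter intermediate times are less certain. With no spare material, I should allow the full hour, because a pale cell is informative only once normal cells have stained.

I will stain both coded samples for sixty minutes at room temperature, rinse them briefly in water, mount them in water and photograph each within five minutes. My one check is for someone other than the scorer to inspect the wild type before rinsing, and to prolong both stains if its branches are not yet pink-purple. I am fairly confident that this will avoid false negatives from slow uptake.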